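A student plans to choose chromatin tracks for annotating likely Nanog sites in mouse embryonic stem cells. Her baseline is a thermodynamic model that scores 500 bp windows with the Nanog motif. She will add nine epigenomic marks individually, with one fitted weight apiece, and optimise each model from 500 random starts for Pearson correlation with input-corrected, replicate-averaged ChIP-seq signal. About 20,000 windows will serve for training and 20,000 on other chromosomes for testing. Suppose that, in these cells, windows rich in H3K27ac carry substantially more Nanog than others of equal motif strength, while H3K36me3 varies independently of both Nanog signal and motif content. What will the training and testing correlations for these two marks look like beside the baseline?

If she ended up choosing a useless track despite well-behaved fits, the step to suspect would be the extra fitted weight. Each extended model contains the baseline as a special case, so even an irrelevant mark can raise the training correlation, and agreement among 500 starts would not reveal that. However, one uninformative parameter fitted to 20,000 windows explains roughly 1/20,000 of the remaining variance. Even if dependence between neighbouring windows cut the effective sample size tenfold, a moderate correlation would rise by only about 0.001 or less. The restarts add no flexibility, and a chance gain would not carry over systematically to other chromosomes.

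The chromosome split could not expose a bias shared across the genome, such as active, open chromatin being recovered too readily in ChIP. Input correction reduces this without necessarily removing it, so it could inflate the benefit of H3K27ac. To make that track the wrong choice, though, it would have to account for most of the substantial Nanog difference. That is unlikely for a factor that strongly occupies active enhancers in these cells.

She should see H3K27ac raise both training and testing correlations clearly above baseline, by similar amounts, with a weight favouring binding. H3K36me3 should receive a nearly neutral weight, leaving training correlation equal to or minutely above baseline and testing correlation essentially unchanged, possibly a shade lower. Of the two, H3K27ac is the useful annotation track, although its predictive value does not show that it causes Nanog binding.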